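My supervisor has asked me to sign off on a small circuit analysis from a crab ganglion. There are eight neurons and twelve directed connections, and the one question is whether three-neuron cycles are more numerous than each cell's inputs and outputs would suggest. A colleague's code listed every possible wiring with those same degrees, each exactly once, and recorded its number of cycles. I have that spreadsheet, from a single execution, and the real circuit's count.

Comparison networks usually come from a chain of edge switches, which can dwell among similar wirings and give different significance each time. With such a chain I would want several independent runs. This spreadsheet, however, holds every allowed wiring once, so nothing was sampled and a rerun would return the same distribution. It also records plain counts, which is what we are asking about.

I will go ahead with the ordinary test. The exact p-value is the fraction of listed wirings with at least as many cycles as the real circuit.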